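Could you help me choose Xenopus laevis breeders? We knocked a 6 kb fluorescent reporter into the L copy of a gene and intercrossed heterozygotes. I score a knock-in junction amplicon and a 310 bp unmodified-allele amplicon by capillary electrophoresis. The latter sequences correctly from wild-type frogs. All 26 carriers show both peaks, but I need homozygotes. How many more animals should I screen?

A peak reports length, and homeologs can yield products of equal length. With both L alleles interrupted, your primers may amplify the S copy, which L outcompetes in wild types. You may already own homozygotes.

Before screening more, sequence the 310 bp product from your carriers and inspect positions that distinguish L from S. Reads containing only S mark probable homozygotes. Confirm that they lose the peak with primers whose 3' ends mismatch S, while heterozygotes keep it. If every carrier yields L, suspect an abnormal knock-in and try another founder.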